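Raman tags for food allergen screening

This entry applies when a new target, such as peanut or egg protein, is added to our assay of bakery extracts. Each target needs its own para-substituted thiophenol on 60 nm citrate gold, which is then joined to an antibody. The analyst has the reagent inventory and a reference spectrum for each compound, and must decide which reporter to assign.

1. List the candidates in descending order of Hammett σp. Electron-withdrawing groups conserve the negative charge that separates particles as citrate is displaced, so this step largely decides whether a batch survives.
2. Strike out methoxy, hydroxy and amino. These donors aggregate the gold regardless of their polarity or attractive spectra. Assess ionizable groups individually, since they bring their own charge.
3. Assign resolvable bands from the top of the list, normally nitro (σp 0.78, 1336 cm⁻¹) and cyano (0.66, 2225 cm⁻¹), so that each allergen has its own signal.
4. On the day of use, treat 1 mL of colloid in 2 mM borate, pH 8.5, with 2 µL of 2 mM reporter in acetonitrile for five minutes. Hold these conditions constant, because the failure threshold near −0.2 is loosely established and may shift.
5. Pellet and resuspend both the tag and an uncoated blank, since centrifugation exposes marginal coatings.
6. Accept red tags that match the blank near 539 nm. Discard any with violet colour or black sediment, which indicate aggregation.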